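An abundant supporting ingredient can restrain the process under study. I met this twice in today's reading.

Physiologists use sorbitol to adjust the osmotic strength of the bath around isolated lymph vessels. Yet it slows their contractions even at unchanged osmotic strength, possibly by being metabolised, so the control is already depressed.

In mouthwash, the preservative benzoate can outnumber the antiseptic cetylpyridinium and weaken it, probably by encouraging it to cluster. Anyone testing only the finished product would underrate the antiseptic. The chemistry differs, but both ingredients escape attention because they have another job.

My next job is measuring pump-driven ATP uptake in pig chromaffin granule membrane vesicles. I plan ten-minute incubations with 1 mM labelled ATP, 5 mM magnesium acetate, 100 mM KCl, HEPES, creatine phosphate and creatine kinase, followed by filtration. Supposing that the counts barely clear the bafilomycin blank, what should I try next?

I have one plentiful ingredient that I never meant to vary. Chloride is my sorbitol or benzoate, and uptake is the activity it may suppress. I could end up discarding healthy vesicles.

The analogy can't choose a concentration, so I need the bovine facts. There, chloride helps before it hinders: at 1 mM ATP, uptake peaks near 5 mM and almost disappears above 50 mM, although most of the membrane potential survives. The peak moves higher with more ATP, for unknown reasons. In pig, I can only suspect the same.

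So I'll try 0, 2, 5, 10, 20, 50 and 100 mM chloride, balanced with acetate, each with its own blank, and follow potential with oxonol V. If I'm right, lowering chloride should raise uptake far more than potential. I won't reach for sulfate, phosphate or phosphoenolpyruvate, which all inhibit bovine uptake, and I'll repeat the series whenever I change ATP.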